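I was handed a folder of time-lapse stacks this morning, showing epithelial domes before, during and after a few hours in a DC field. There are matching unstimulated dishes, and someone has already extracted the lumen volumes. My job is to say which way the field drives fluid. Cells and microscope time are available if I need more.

My first impulse is to read the slopes, but these domes sit in a sheet that crawls under a field. That movement can empty them, probably at the rim, even while transport runs inward. Averaging won't rescue the sign, and tracking the old movies will only tell me whether I have the problem.

I need new recordings with the sheet stopped. I'll titrate LY294002 on flat monolayers for partial PI3K inhibition, beginning near 25 µM and watching for reversal at higher doses. Then I'll remove the silicone, pretreat for an hour and keep the drug flowing, with field and sham dishes both treated and untreated.

I can't assume every patch stalls. I'll choose a motion cutoff from shams before opening the volumes, apply it everywhere and report the movers separately. I expect the stationary domes to rise above baseline and above treated shams. If they still shrink, I'll look for creep and leaks first. The evidence is slim and the inhibitor could alter transport, so I'll quote no rate.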